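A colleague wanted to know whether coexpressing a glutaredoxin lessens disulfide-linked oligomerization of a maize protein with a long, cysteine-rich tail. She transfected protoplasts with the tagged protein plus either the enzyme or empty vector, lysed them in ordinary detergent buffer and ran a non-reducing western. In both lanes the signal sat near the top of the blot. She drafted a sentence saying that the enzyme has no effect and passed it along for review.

The blot cannot support that sentence. Both lanes are at the assay's ceiling, and the enzyme could remove many disulfides while leaving every subunit attached. Adding completely reduced lanes would not settle it either.

She should prepare fresh, reductant-free lysates with 100 mM N-ethylmaleimide, since extraction itself can create disulfides. That alone might yield a measurable mixture. Otherwise, the comparison needs partial reduction.

I recommend trying 0, 1, 4, 10 and 30% final β-mercaptoethanol in SDS buffer, with enzyme and vector samples next to each other throughout. Such tails can stay linked at doses usually considered fully reducing. All aliquots need equal protein concentration, exposure time and heating. After transferring the entire gel, wells and all, she should determine oligomer/(monomer + dimer + oligomer), choose a dose where the vector control displays both forms, and keep it for independent transfections.

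Evidence for this approach is limited, so she should verify that monomer replaces oligomer progressively and that any gap holds its direction. Her revised sentence should describe resistance to reductant, without inferring the proportion of oligomer in living protoplasts.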